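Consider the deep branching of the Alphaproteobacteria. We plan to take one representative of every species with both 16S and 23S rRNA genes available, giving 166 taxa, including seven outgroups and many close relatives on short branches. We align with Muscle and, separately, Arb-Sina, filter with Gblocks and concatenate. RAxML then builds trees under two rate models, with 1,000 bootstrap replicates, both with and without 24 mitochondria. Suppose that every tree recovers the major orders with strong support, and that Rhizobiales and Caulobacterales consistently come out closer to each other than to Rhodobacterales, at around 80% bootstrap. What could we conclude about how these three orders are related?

Agreement among these trees is informative only about what differs between them: the aligner, the rate treatment and the presence of mitochondria. Every run uses the same linked genes and the same bacterial species. Any error arising from that selection is repeated throughout, and bootstrapping cannot expose it because it resamples columns while keeping the taxa fixed.

One representative per species sounds even-handed, but it weights each order by how intensively it has been described and sequenced. It might seem that extra close relatives should cancel out, since they only decorate clades that are already secure. However, Gblocks judges conservation by counting sequences, so a crowded genus influences which columns survive. Those relatives also affect estimated base frequencies and site rates, while doing little to break up the long stems between orders. These effects need not fall equally on the three groups.

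The effects would be too small to dissolve a well-supported order, but the branch joining two orders is a different matter. At around 80% support, its advantage over an alternative may amount to only a handful of sites among several thousand. Modest changes in column selection or site weighting could plausibly erase that margin. Denser sampling often helps, so the full tree is not necessarily wrong, but its stability has not been tested in this respect.

The defensible conclusion is that the three orders are well-supported groups, and that this particular rRNA dataset moderately favours Rhizobiales with Caulobacterales. Their true branching order remains unresolved, and another sample could well pair Caulobacterales with Rhodobacterales. The next step is to thin the close relatives into several balanced sets that preserve each order's deepest lineages, analysing each with both the original columns and fresh trimming. The pairing deserves an evolutionary interpretation if it persists, ideally with support from conserved proteins as well.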